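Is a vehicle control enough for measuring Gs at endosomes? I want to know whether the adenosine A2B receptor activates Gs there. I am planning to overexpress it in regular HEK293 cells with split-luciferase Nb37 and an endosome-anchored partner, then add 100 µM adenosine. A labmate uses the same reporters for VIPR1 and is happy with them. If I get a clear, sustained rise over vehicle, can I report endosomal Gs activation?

The usual approach is to subtract vehicle and call the remaining Nb37 signal Gs, but here that can credit the wrong G protein. A2B also couples to Gq/11, and in this system inhibiting Gq/11 removes most or all of its endosomal Nb37 response. VIPR1 loses little or none of its response there, so your labmate's experience doesn't transfer.

Nobody has settled whether the sensor binds Gαq/11 or is affected by downstream calcium or lipid changes. You can run the control without knowing.

1. Split your transfected wells between 1 µM YM-254890, which inhibits Gq/11, and 0.1% DMSO. Allow 30 minutes at 37 °C, and keep the compounds in the wells for the entire run.
2. Put adenosine and vehicle wells in both groups. Add a known Gq/11 response as proof that your inhibitor is active.
3. Take a reading every 30 seconds, covering a 5-minute baseline and then 30 minutes with agonist.
4. Scale each well to its baseline and subtract its group's vehicle response.
5. Throw out the first 60 seconds after addition, when plasma membrane signal can leak into the endosome trace.
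6. Compare the rest of the two time courses. Whatever survives YM-254890 is your Gs estimate, and you should expect little or nothing.

A flat inhibited trace wouldn't prove that Gs is never active there, because the drug also removes any real help that Gq/11 gives Gs. If your claim depends on the lost signal, repeat the experiment in Gαs/olf knockout cells. Persistence shows that it doesn't need Gs, and disappearance suggests crosstalk. Should you add a plasma membrane reporter later, give it its own inhibitor and DMSO pair.

Publish both traces, and don't claim endosomal Gs activation on the strength of the untreated rise alone.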